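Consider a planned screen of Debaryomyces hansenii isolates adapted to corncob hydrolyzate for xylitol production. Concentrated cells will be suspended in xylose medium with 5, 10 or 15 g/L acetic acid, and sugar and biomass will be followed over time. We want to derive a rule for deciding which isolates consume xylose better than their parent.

The natural first move is to grow everything on xylose and compare specific uptake, q = xylose consumed / (mean biomass × time).

However, a dense suspension grows proportionally little, so the pitched cells do much of the work. The measured rate is therefore q(i, s), which belongs to isolate i grown on sugar s. After averaging over acid levels, improvement is

R(i, s) = q(i, s) / q(parent, s).

Preculture cancels from this ratio only if it scales every strain equally. Suppose that isolate and parent tie after xylose, but after glucose only the parent drops to one-third. R then moves from 1 to 3.

Shifts of roughly that size occur in adapted Scheffersomyces stipitis in dense, defined-medium cultures with acetic acid, while other strains lead only after xylose. Either ratio alone can miss about half of the improved strains there.

For Debaryomyces, take this as a starting point: measure R after each sugar and check whether the orders differ. Retain the isolates that lead on either ratio, then select among them in corncob hydrolyzate by volumetric and specific xylitol production.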